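An analyst would naturally assume that a stored blood extract can only lose the metabolite NAD+. Yet in water extracts of dried blood spots it can rise, even in the freezer, probably because surviving enzymes make it from related compounds. Any mixture that retains working enzymes may drift from its starting composition.

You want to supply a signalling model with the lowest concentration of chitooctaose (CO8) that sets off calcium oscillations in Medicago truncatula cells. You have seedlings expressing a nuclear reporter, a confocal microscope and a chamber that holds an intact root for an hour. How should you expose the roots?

The exposure leaves a substrate beside a source of enzymes, which will keep converting it while you watch.

| Blood extract | Root chamber |
|---|---|
| Surviving enzymes, probably | Root chitinases |
| Related compounds consumed | CO8 consumed |
| NAD+ gained | Weaker fragments gained |
| Freezer time | Imaging time |

About half the CO8 can vanish within 10 minutes, and pieces shorter than four residues trigger no oscillations. Your model would inherit a threshold that is too high.

The analyst can stop enzymes with acetonitrile, but your tissue must survive. Instead, give roots 30 minutes in 1 mM acetazolamide, a chitinase inhibitor, then apply each CO8 dose with 1 mM acetazolamide still present. Oscillations begin sooner and at lower doses. Include solvent-matched and inhibitor-only roots, and give the modeller the protected threshold, marked as apparent because some cleavage continues.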